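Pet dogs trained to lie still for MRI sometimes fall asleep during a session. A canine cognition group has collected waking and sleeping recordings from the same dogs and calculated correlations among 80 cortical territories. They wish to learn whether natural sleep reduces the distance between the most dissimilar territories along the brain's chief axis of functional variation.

Each territory contributes one row of correlations. Keeping the conventional 10% leaves eight entries, so changes among weaker connections vanish. Two rows have cosine similarity c = x·y/(‖x‖‖y‖). Normalized angle, 1 − arccos(c)/π, turns 0 and 0.5 into 0.5 and 0.67, shrinking that contrast threefold before embedding.

Both steps could therefore conceal changes in gradient range, although this explanation is untested. Relax each separately: prespecify cosine at 10%, accompanied by normalized angle at 10%, 50% and 90%. Fix alpha, which contributes little, at 0.5. Using connected graphs, report the sleep effect within every variant and check their agreement.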